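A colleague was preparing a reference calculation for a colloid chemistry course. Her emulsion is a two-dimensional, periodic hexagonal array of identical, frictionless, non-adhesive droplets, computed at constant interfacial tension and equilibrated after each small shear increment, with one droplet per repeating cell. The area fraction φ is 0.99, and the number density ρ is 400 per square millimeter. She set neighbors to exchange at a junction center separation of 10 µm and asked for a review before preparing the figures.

Begin by establishing what the cutoff has to represent. In a real, dense, confined emulsion of mixed droplet sizes, a contact can collapse suddenly while its flat part is still about one junction width long. A model of that material needs a threshold calibrated against images and yielding, because waiting for junctions to touch can make it yield too late.

Her system is an ideal ordered array, held at equilibrium, with every droplet repeating the same motion. Its contacts shorten continuously until the junctions meet. This is the case for which the classical rule was derived, so the review can follow the ordinary steps.

1. Calculate the water area per droplet. It is (1−φ)/ρ = 0.01/400 square millimeters, or 25 square micrometers.

2. Apply the touching condition, ℓ = 2.0√((1−φ)/ρ). The square root is 5 µm, so ℓ is 10 µm, as she has it.

3. Confirm which length the code compares with ℓ. It should be the distance between junction centers. The flat part of the contact has zero length at this point, so applying 10 µm to the flat part would trigger the exchange prematurely.

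4. Check the starting geometry. Each hexagonal cell covers 2,500 square micrometers and has sides about 31 µm long. The unstrained array is therefore well clear of the threshold.

5. Increase the strain in small increments, equilibrating each time. When the shortest center separation reaches ℓ, exchange the neighbors and equilibrate again. Droplet area should remain constant throughout.

6. Halve the increment and check that the strain at the first exchange is unchanged to the precision needed for the figures. Record the lattice orientation, since that strain depends on the direction of shear.

Her cutoff is correct for the stated model. She can go ahead with 10 µm and label the figures as describing an ideal ordered emulsion.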